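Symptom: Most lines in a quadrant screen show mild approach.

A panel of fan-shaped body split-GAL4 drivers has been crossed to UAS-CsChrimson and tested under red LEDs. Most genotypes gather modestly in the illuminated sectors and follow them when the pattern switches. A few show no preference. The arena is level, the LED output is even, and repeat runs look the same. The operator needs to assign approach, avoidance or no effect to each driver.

Likely cause: The common positive score may be the baseline. Effector-carrying empty split-GAL4 flies can be reproducibly attracted to red light. Comparison with zero then makes inactive lines look attractive and hides moderately aversive ones, so the few apparently indifferent lines may be the real hits. Neither extra runs nor pattern switching removes this offset.

Remedy:

1. Make the matched control, on which everything else depends. Cross flies bearing both empty hemidrivers, preferably in the panel's landing sites, to the screen's CsChrimson stock. Do not substitute empty conventional GAL4, which can lack the attraction, or rely solely on retinal-free siblings.
2. Rerun the panel with control groups spread through each session. Keep retinal feeding, rearing and LED settings the same.
3. Record four 30-second phases: settling, illumination, rest and reversed illumination.
4. Score PI = (lit count − dark count) / total count. Average the final five seconds of the two illuminated phases for each group.
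5. Subtract the control's mean PI from each driver's. The standard error of this difference is √(s₁²/n₁ + s₂²/n₂), using each genotype's standard deviation s and number of independent groups n. Correct for the number of drivers tested.
6. Assign relative approach to reliably positive differences and relative avoidance to reliably negative ones. Assign no meaningful effect only when the confidence interval falls inside a predefined margin. Leave the rest unresolved.

Verification: Overlay driver and control traces, and look for daily drift in the baseline. Repeat hits with independent drivers for the same cell type, in a second arena if possible, and image the brain and nerve cord for off-target expression. A proven driver shows that stimulation works but supplies no baseline.

Note: The attraction is not widely documented, and neither its cause nor a typical size is established. If your matched controls cluster tightly at zero, the original calls will largely stand.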